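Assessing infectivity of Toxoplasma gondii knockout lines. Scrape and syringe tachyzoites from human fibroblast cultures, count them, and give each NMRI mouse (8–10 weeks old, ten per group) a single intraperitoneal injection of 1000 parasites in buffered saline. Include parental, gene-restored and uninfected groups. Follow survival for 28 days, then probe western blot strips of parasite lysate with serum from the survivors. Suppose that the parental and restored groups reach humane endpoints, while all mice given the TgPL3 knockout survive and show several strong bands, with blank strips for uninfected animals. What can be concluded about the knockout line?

My first question is whether the mice could have survived simply because they received dead parasites. Scraping, syringing and waiting in saline all cost some viability, and a count includes dead tachyzoites. The parental and restored lines went through the same handling and still caused severe disease, but the knockout might be unusually fragile, so the serology matters.

Could a dead inoculum produce those bands? At roughly tens of picograms of protein per tachyzoite, 1000 parasites supply only tens of nanograms, divided among many proteins and given once without adjuvant. Strong responses to several antigens in all ten mice would probably take orders of magnitude more. Multiplication in the mouse is much the likelier source.

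I also wonder about what travels with the parasites. Scraping releases fibroblast debris, and the medium contributes serum proteins, either of which could also be present in the blot lysate. However, reducing a harvest of millions of parasites to a dose of 1000 dilutes this material thousands of times, making it another poor explanation for consistently strong bands. The blank strips from uninfected mice also exclude background from normal serum or the detection reagents.

I would conclude that the TgPL3 knockout is infectious but strongly attenuated in NMRI mice at this intraperitoneal dose over 28 days. It very likely replicated enough to induce antibodies before being controlled, and restoration of virulence with the gene ties the defect to loss of TgPL3. These results do not establish whether it persists as cysts or would remain nonlethal at higher doses.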